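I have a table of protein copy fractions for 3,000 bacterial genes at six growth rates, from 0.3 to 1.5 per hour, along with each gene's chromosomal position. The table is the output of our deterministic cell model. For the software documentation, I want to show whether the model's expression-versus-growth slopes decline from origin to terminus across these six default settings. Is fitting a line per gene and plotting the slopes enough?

Yes, that is enough. Slopes from a single laboratory experiment can mislead because measurement errors and the choice of cultures may change their signs and distort a general trend. In that situation, you would combine estimates from independent datasets. Your values come from a deterministic model, so they have no measurement error, and the six settings are the entire scope of your claim.

For each gene, regress ln(fraction) on growth rate and save the slope. Express position as distance from the origin along either chromosome arm, scaled from 0 at the origin to 1 at the terminus. Plot slope against position, and report the fitted line and correlation. Look at the residuals of the gene fits as well. Where the response is curved, describe the slope as a summary over the stated range.

Adding published measurements would stop the figure from describing your software, and there is no noise for subsampling to diagnose. Give the model version and settings in the caption, and present the trend as a property of the model.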